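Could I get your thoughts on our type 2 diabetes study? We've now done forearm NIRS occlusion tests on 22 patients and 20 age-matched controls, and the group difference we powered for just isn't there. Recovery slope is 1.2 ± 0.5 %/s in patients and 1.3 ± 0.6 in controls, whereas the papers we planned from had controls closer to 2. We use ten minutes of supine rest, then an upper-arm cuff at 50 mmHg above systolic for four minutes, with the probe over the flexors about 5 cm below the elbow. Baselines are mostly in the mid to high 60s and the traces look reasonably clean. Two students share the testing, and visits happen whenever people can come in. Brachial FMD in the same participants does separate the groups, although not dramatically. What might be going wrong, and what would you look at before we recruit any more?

I'd look first at the ischaemic stimulus and the instrument. Many protocols use five minutes, and four gives less desaturation and slower recovery. Check your source papers' duration, device and fitting window. Around 1 %/s is ordinary for healthy forearm on time-domain NIRS, while some continuous-wave monitors read over twice that. If your device differs from theirs, your planned effect may be on the wrong scale, so redo the power calculation for your instrument.

Next, look for total haemoglobin climbing during occlusion, which suggests cuff leakage. Refit all traces blind over the first ten seconds, then plot slope against nadir, forearm fat thickness, student and visit time. Meals, caffeine and medication timing could all add scatter.

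Before recruiting, retest six controls at four and five minutes, fasted, in the morning, with rapid deflation. If you change protocol, analyse the cohorts separately.

The effect may also simply be small, as FMD measures a different vascular bed. Your difference is 0.1 %/s (95% interval roughly -0.25 to 0.45), so check whether that excludes your planned effect.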